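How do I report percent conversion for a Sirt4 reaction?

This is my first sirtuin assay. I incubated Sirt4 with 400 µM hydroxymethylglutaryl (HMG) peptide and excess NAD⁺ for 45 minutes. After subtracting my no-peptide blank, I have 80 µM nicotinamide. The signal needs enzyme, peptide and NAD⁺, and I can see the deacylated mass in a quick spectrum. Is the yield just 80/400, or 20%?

It is probably nearer 8%. With HMG peptide bound, Sirt4 often hydrolyzes NAD⁺ and leaves the modification in place. Only around two in five nicotinamides come with a deacylated peptide, so your calculation runs about 2.5 times too high. Provisionally, you have 0.4 × 80 = 32 µM product and 368 µM substrate.

Your controls cannot catch this. The wasteful reaction also needs all three components, so it is absent from the blank. Seeing the product mass shows that you have a real substrate, but even good substrates can be loosely coupled.

To get a reportable yield, repeat the incubation and mix aliquots from 0 and 45 minutes with equal volumes of 0.5% trifluoroacetic acid. Quantify both peptide forms by reverse-phase HPLC with standards, and make sure their changes balance. Divide product formed by net nicotinamide to obtain your own multiplier. Support for 0.4 is slim, and your sequence may differ.

Include the acetyl version, which should give about 1:1. If it does not, troubleshoot recovery and calibration first.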